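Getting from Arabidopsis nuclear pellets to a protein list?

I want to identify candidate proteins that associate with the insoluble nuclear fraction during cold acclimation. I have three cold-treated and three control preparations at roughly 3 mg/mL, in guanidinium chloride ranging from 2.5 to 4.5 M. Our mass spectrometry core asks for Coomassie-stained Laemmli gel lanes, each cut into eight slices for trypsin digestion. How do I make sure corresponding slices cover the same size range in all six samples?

Guanidinium extracts can resolve on an SDS gel even though they precipitate in the wells. Your slices will only correspond if the lanes run alike, however, and loading those tubes as they are for an ordinary run invites distortion. Guanidinium brings dodecyl sulfate out of solution and upsets stacking, and your samples contain different amounts of it. You can usually manage both problems without a cleanup.

1. Match all six at about 3 M. For volume V at molarity C, add V(C/3 − 1) of water if the sample is stronger, or V(3 − C)/5 of 8 M guanidinium chloride if it is weaker. Thus 40 µL at 4.5 M takes 20 µL of water, and 40 µL at 2.5 M takes 4 µL of stock.
2. Recalculate the protein concentrations so that you can load equal amounts.
3. Combine sample and 5× Laemmli buffer at 4:1, boil, and load straight away.
4. Start at 80 V. Wait until the wells contain precipitate and the dye front has moved into the stacking gel. You need both signs, or the next step may wash your sample away.
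5. Turn off the supply, flush each well, and put fresh running buffer in the gel compartment. Enough protein has probably entered by now, so this clears the blockage and surplus salt.
6. Complete the run and stain with Coomassie.

Look for uniform lane widths and distinct bands from top to bottom before cutting at shared boundaries. Warped lanes call for rechecking the salt and loading less volume. For weak lanes, verify the input and flush a little later. Use ethanol precipitation if neither helps or an extract proves too dilute.

The approach is compatible with in-gel digestion, but support for it is thin and recovery is unknown. First run a known protein mix with and without guanidinium in widely spaced lanes to look for losses or shifts. Treat your identifications as candidates, and validate further before reporting absolute amounts.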